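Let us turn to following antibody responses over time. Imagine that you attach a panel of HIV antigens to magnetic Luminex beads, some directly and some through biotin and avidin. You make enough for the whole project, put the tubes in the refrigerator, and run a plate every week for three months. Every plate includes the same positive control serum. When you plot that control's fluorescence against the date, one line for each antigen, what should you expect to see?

Most of you will have drawn flat lines. In fact, over weeks in the refrigerator, some of those lines can climb while others fall, and the biotinylated antigens can be especially variable. The probable cause is instability of the attached protein, though ageing serum dilutions and differences between runs may play a part. In a participant's samples, that movement would look like biology. Nor can you scale it away with one factor per plate, since no single multiplier corrects both a rise and a fall.

The first thing to try is freezing. These beads, directly coupled or avidin-captured, tolerate a day at −80°C and one thaw without glycerol. Whether that gives you less drift over months is something you establish for your own panel, and here is how.

As soon as coupling ends, block and suspend the beads in PBS, pH 7.4, containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Put single-use portions at −80°C and leave some of the batch at 4°C, with a sturdy antigen and a doubtful one in both sets. At 24 hours, run the two on one plate against a triplicate dilution series of freshly thawed control serum. A difference larger than the replicate scatter suggests damage from freezing and thawing.

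At four to six weeks, do it again, and this time add beads you have just coupled. That addition matters most. A new gap between the stored sets tells you that storage has an effect, but it takes the new beads to indicate which set moved. If all three match, the refrigerator is adequate for that period, and you should trace any drift to samples or detection reagents.

Plan around working limits of one month refrigerated and six months frozen, and watch every antigen's control in both directions. If the frozen portions hold their signal better, run the project on them, thawing each only once.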